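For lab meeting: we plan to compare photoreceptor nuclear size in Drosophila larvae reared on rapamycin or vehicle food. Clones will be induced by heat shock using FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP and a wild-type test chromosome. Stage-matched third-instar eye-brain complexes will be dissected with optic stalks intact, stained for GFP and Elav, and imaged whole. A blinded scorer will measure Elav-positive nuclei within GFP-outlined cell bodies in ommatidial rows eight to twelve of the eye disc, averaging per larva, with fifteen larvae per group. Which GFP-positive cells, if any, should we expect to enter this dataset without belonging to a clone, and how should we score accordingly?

A cell makes GFP in this system only if it expresses GMR-Gal4 and lacks effective Gal80. GMR is active behind the morphogenetic furrow, including rows eight to twelve, and Tub-Gal80 normally represses it outside clones. Gal80 inherited after recombination can delay labelling, but this hides true clone cells without adding false ones. Leaky hs-FLP can produce recombination outside the heat shock, but the products are still clones carrying the same wild-type chromosome.

Because FRT19A is on the X, only females carrying both chromosomes can form these clones. Sons either inherit Gal80 and remain dark or, if the Gal80 chromosome comes from the father, lack it and label the entire GMR field. Such a uniformly green disc would not pass for a mosaic during ordinary clone selection.

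GFP can also appear away from the cell body that made it. Membrane-bound GFP fills photoreceptor axons running basally through the disc and optic stalk into the brain, where they can seem to outline unlabelled Elav-positive neurons. Those neurons are present in the whole mount but lie outside the scored epithelium. Bolwig's nerve crosses the disc, but its neuronal cell bodies lie far anteriorly near the mouth hooks. Retinal basal glia do migrate into the disc from the stalk and may wrap labelled axons or take up their debris, but they lack Elav. Within an ommatidium, a labelled cell shares a border with unlabelled neighbours, which the requirement for a GFP-outlined cell body addresses. Even an occasional misassigned neighbour would be a photoreceptor of similar age, exposed to the same food and with no relevant genetic difference.

No population of non-clonal cells is therefore expected to meet the combined position, Elav and outline criteria in a mosaic disc, and the risk of biasing the comparison is negligible. Scoring should proceed as planned, blinded and averaged per larva.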